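A quick look at goblet cells cultured from the eye's surface would suggest that they are still making mucin, since they stain for it and secrete it. Yet they can do both after its messenger RNA has become undetectable, possibly by drawing on old stores.

Brain immune cells invite the opposite mistake. Their damaged mitochondria leak cytochrome c into the cytosol, but a line that leaks more can hold less there, probably because it exports the protein in vesicles. In both cases, the amount on hand is a poor guide to the rate of supply.

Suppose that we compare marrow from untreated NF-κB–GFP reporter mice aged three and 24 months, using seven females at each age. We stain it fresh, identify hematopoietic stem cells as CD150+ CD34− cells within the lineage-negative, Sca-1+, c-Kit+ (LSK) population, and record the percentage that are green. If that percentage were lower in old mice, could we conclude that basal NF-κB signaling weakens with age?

This percentage is another amount on hand, and it shrinks when departures quicken. Activation supplies green cells as leakage supplies cytochrome c, and differentiation can carry them out of the stem cell gate. Young cells that stay put would remain countable, like stored mucin. A reporter also has a weakness of its own, in that faint, chronic activity may never register.

So the conclusion would be unsafe. The green percentage can fall with age while basal signaling rises, although neither explanation has been proved. Measure phospho-p65 (Ser536) in fresh LSK cells, and Il6 mRNA and surface IL-6R and TLR4 in stem cells. Check that the old reporter still responds to eight hours of LPS plus Pam3CSK4. Then replate colonies grown from green and non-green stem cells at each age, where a larger shortfall from old green cells would support their loss from the pool. Report weaker signaling only if the endogenous measures fall too.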